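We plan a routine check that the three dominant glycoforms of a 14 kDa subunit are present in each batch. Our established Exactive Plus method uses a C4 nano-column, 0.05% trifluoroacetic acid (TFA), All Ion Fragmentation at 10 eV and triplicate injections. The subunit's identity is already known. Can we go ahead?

An additive that sticks to the analyte can split signals and imitate other species, provided that nothing effectively detaches it. With TFA, that can happen when people rely on in-source dissociation, where even 100 V may leave about 30% adducts. Halving or blending the acid doesn't rescue them.

Your ions, though, are already activated in the collision cell. At 10 eV this leaves only about 3%, probably through better energy transfer. Satellites that small won't hide or impersonate dominant glycoforms, so you have no need to change acids. Go ahead as written, and confirm that the three expected masses give clean isotope patterns in each injection.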